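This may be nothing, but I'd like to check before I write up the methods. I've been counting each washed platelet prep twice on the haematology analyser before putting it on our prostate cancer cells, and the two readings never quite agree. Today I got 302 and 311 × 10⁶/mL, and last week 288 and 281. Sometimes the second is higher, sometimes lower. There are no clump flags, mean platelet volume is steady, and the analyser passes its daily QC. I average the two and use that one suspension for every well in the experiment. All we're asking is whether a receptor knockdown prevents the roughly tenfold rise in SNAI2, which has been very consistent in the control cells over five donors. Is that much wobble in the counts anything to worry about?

No, that's normal counting variation. Your pairs differ by about 3% and 2.5%, which is within the usual repeatability of analyser platelet counts. The changing direction, steady platelet volume and lack of clump flags all fit a stable suspension.

Because every well gets the same suspension, any small dosing error is shared by control and knockdown cells, so it won't bias that comparison, and it is tiny beside a tenfold SNAI2 response. Keep averaging the two readings.

For the methods, you could write: "Washed platelets were counted in duplicate on a haematology analyser, and the mean was used to calculate the dose. Within each experiment, all platelet-treated wells received the same suspension." Just add the analyser model and final platelet concentration.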